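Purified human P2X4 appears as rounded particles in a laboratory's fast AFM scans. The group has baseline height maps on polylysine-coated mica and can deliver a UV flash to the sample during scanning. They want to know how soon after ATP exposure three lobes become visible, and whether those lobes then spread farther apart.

Write the image of particle i at time t as Iᵢ(t) = Mᵢ(t)[S(t)] + noise. Here S is the shape of the adsorbed receptor, and M is its shift and rotation.

Polylysine keeps M nearly constant, which makes it tempting. However, it appears to alter S too, stretching a response of seconds into minutes and demanding more ATP, perhaps by restraining subunits or sequestering ligand. Analysis can undo M, but it cannot repair S. The surface must therefore be chosen to preserve the response.

Undoing each shift and rotation gives the estimate Ŝ(t) = (1/N) Σ Mᵢ(t)⁻¹[Iᵢ(t)]. Independent noise falls by √N, or roughly threefold for ten particles. The particles need a common time zero, which a flash provides. This leads to the following procedure.

1. Weaken adsorption by treating freshly cleaved bare mica with 1 M KCl and 10 mM Tris-HCl, pH 8.0, for 30 minutes at room temperature.
2. Exchange into 25 mM Tris-HCl, pH 7.4, 137 mM NaCl and 2.7 mM KCl, omitting calcium to allow the wider spreading.
3. Adsorb receptors for about 30 minutes and rinse gently, leaving ten or more separated particles per field.
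4. Introduce 200 µM caged ATP away from light, and calibrate the photolysis yield.
5. Acquire a baseline at two frames per second, then flash without stopping.
6. Locate and align about ten particles per frame, regardless of whether they show lobes, and compute Ŝ(t) without imposing symmetry.

Confirm in individual images that lobes move as a group. UV alone should do nothing, and washout should reverse the change. Compare with a supported bilayer, and adopt it if receptors detach or require lipids.

Neither the mechanism of slowing nor KCl's separate benefit is established, so test surfaces at equal pH with the same ATP delivery. Finally, Ŝ describes the outer shape and cannot by itself demonstrate a wider pore.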